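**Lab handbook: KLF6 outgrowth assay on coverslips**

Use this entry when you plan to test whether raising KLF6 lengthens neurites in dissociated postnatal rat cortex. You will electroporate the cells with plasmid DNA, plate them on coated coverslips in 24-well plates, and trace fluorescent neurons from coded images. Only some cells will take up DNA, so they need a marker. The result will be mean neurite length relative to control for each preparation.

1. **Use untagged, wildtype KLF6 in a CMV vector.** This choice matters most. KLF6-2A-mCherry is tempting because one plasmid supplies gene and marker, but it promotes less growth and can make KLF6 look inactive. Untagged KLF6 gives neurites about a third longer, with no VP16 domain required. Expect linkage to cost most of that increase, although the size of the loss is poorly documented.

2. **Add a separate EGFP plasmid at one part to four parts KLF6.** This marks cells without altering the test gene and is reported to give more than 90% co-expression.

3. **Prepare an EBFP control with the same backbone, marker and total DNA.** The groups will then differ only in the test insert.

4. **Use postnatal day 7 pups and culture for two to three days.** The gain is clear in day 7 neurons and not in day 3 neurons.

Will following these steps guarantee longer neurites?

No. Untagged KLF6 does promote growth under these conditions, but an individual preparation can still express poorly or grow badly. The next step checks expression.

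5. **Immunostain for KLF6 before tracing.** Green neurons should have more KLF6 than controls. Fluorescence alone doesn't show this. Staining cannot clear a linked construct, however, because it is unknown whether its weakness reflects protein amount or function.

6. **Validate any linked construct you need.** Run it with the untagged gene and EBFP, mark each as you would in real use, and compare the two versions directly. A relative working in the same vector is no substitute. Accept it only if it beats EBFP and matches the untagged gene with adequate precision.

7. **Troubleshoot if neither version beats EBFP.** That outcome says nothing about linkage, so check expression and the assay.

8. **Report KLF6's effect from the untagged group.** A negative from a linked plasmid may be false, so repeat it untagged before recording a conclusion.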